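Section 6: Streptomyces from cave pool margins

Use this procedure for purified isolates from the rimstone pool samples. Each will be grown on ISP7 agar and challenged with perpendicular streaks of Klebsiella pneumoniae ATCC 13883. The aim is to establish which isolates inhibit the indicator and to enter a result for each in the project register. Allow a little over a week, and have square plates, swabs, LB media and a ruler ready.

1. **Inoculate each isolate as one central line on a square ISP7 plate.** This leaves room to observe the indicator over a range of distances.

2. **Prepare a matching plate with an inactive isolate.** It shows how an uninhibited streak looks on this medium, which you need in order to recognize partial inhibition.

3. **Incubate all plates for 7 days at 28°C.** The producers need time to grow and release their products.

4. **Grow the indicator on LB agar at 37°C over the last night.** Suspend several similar colonies in LB broth to an OD625 of 0.08–0.13 (0.5 McFarland). A fixed density keeps a light inoculum from being mistaken for inhibition.

5. **Swab perpendicular to the producer, with streaks 2 cm apart, and incubate overnight at 37°C.** The spacing keeps each streak separately readable.

6. **Compare every streak with the control along its entire length.** This step matters most. On ISP7, this strain grows close to some cave Streptomyces yet is partly or completely inhibited farther away. Anyone who checks only for a gap at the producer's edge will register those isolates as inactive.

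7. **Record where each affected zone begins and ends, measured from the producer.** State whether growth is absent or impaired. A single gap width is adequate for one zone that starts at the producer, but cannot describe a zone farther out.

8. **Repeat ambiguous streaks in replicate, swabbing both toward and away from the producer, alongside the control.** Activity recurs at the same distance while controls grow evenly. A patch that follows the stroke, appears in controls or fails to return means the inoculation or plates need correcting before a retest.

9. **Complete the register.** Enter "no activity detected" only for streaks that match the control throughout. Enter "active", with the zone's position, for inhibition anywhere on the streak, even where the edge gap is zero.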